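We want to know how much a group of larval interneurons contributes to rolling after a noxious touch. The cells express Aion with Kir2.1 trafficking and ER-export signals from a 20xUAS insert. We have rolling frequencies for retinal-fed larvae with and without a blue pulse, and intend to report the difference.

Let normal rolling be N, impairment before activation be D, and silenced rolling be S. Your difference equals (N − D) − S, which understates the contribution by D, however significant it is.

Estimate D by comparing unlit larvae with driver-only and effector-only controls. If they differ, exclude stray light, apply 595 nm closing light and retest. If D persists, lower expression.

Start this Aion construct at 5xUAS, since 20xUAS can impair baseline behavior, although evidence covers only one neuron type. D can be zero, and KCR1 should start in its validated 20xUAS lines.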